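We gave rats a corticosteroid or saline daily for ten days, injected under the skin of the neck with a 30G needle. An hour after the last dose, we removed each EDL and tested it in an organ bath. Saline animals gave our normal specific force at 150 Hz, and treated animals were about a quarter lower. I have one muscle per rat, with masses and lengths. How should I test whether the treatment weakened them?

Compare the two groups directly. Needle damage becomes a concern when the needle travels through a small muscle itself shortly before force is measured. Your injections went under the skin of the neck, so the EDL was never pierced and needs no puncture control or correction.

Use Welch's t-test on specific force, with each rat as one observation, and give the difference with its confidence interval. Report muscle mass and total force alongside it to describe any wasting. A clear deficit relative to saline can be read as an effect of the steroid treatment.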